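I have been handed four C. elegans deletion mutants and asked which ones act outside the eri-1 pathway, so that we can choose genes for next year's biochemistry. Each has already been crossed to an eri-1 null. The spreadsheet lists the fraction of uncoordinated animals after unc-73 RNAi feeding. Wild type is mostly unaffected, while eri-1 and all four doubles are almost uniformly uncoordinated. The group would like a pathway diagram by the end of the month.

I cannot draw anything yet. The diagram depends on whether doubles exceed singles, and these scores have no room to rise. I need weaker food, but how much weaker?

My habit would be half, quarter and tenth strength. Yet wild type hardly responds, so eri-1 may be barely past the knockdown threshold. Removing a third of the dose could nearly erase its phenotype. If I overshoot, every strain will move normally, and I might wrongly put all four genes in one pathway.

So I will match culture densities and test eri-1 on 100%, 85%, 75%, 67% and 50% RNAi bacteria, with empty vector as the remainder. That window is an extrapolation from very little evidence, and I will extend it downward if half strength still affects most animals. I want the strongest mixture giving about 5–20% penetrance, since I am looking only upward.

Then each double goes beside both parents on one plate batch, with vector-only controls. I will retest any enhancement using another, naturally weak clone. Before drawing a separate branch, I must also verify that the new deletion is null.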